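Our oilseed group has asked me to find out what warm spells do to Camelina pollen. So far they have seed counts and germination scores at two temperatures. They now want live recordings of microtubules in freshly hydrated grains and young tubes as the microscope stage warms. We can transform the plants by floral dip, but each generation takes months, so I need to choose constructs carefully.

I won't stake those months on tubulin alone. In related Arabidopsis, tagged tubulins remain mostly diffuse in grains, even natively expressed pollen isoforms in their own mutants, and EB1 fusions fail as well. My lead construct will be LAT52::mCherry-MBD, the N-terminally tagged MAP4 microtubule-binding domain, which labels Arabidopsis grains and tubes.

Reports are mixed and Camelina may differ, so I'll retest it alongside tagged tubulin. I'll choose moderate expressers, compare both stages with anti-β-tubulin staining of wild type, reject excess bundling, and require normal germination, tube growth and fertility before heating anything.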